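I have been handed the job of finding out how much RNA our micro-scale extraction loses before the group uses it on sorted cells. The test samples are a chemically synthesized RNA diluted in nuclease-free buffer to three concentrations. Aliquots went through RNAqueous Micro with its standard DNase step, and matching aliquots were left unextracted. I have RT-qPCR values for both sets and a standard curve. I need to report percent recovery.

These numbers arise when reverse transcriptase copies RNA and qPCR counts the copies, along with any matching DNA already present. With cell lysates, I would worry about genomic DNA surviving this kit's digest, favor the RNeasy Plus Micro column, and test a multicopy repeat without reverse transcription. My tubes held only synthetic RNA and buffer, so there was never a genome to remove. I will convert Cq values using the standard curve, correct for volumes, and report recovery as 100 × extracted copies / unextracted copies at each concentration.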